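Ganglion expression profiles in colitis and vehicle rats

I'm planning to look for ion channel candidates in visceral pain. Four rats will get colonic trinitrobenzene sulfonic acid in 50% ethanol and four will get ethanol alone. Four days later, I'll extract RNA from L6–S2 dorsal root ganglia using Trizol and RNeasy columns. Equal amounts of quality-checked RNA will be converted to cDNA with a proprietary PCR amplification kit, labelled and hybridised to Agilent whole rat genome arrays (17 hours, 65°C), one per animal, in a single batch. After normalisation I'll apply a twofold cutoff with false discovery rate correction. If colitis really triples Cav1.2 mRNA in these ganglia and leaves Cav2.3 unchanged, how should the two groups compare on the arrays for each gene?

The signal begins as mRNA in whole ganglia, where colon-projecting neurons are a minority. That would dilute a change confined to those neurons, but the tripling is stipulated for the ganglia themselves, so any dilution is already included. Trizol and RNeasy recover long messenger RNAs well, with the columns mainly losing small RNAs, and there is no reason for channel transcripts to be lost preferentially from one group.

Reverse transcription and PCR then copy some sequences better than others, and long channel transcripts may be represented mainly by their 3′ ends. However, each gene is compared with itself across animals, using the same probe, equal RNA inputs and a single batch. A sequence recovered at half efficiency in both groups keeps its ratio. Creating a false Cav2.3 hit would require a twofold bias that consistently followed treatment, which nothing here provides. Random amplification differences matter most with very few starting molecules, whereas several ganglia supply ample copies of both transcripts.

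At hybridisation, background and cross-hybridisation can compress a real ratio, as can excessive PCR cycling beforehand. For threefold to fall below twofold through background alone, the uncorrected background would have to exceed the specific control signal. That is possible with a poor probe, but unlikely for genes readily expressed in these ganglia. Neither transcript is abundant enough to make scanner saturation likely, and normalisation should preserve the change because most genes will remain stable.

Cav1.2 should therefore read about threefold higher in colitis, a log2 difference near 1.6 or slightly less, and should clear the twofold cutoff. It will probably also pass false discovery rate correction if the animals respond reasonably consistently. Cav2.3 should show a ratio near one and should not be called differentially expressed.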